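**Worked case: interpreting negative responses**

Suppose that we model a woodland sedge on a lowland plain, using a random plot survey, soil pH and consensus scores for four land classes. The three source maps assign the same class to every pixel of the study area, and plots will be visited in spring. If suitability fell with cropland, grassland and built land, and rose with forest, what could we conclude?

Roadside collecting bias is the usual worry, but random plots remove it.

The inference rests on a composite score, and composites mislead when an unwanted component differs between the things compared. In perception experiments, one sorting rule can beat another just by grouping the hardest-to-see items, probably because invisibility becomes a clue. In consensus land cover, the unwanted component is agreement among maps. Disputed pixels score modestly in every class, so their plants can seem to avoid almost everything. This is why one normally checks whether suitable sites have low maximum class scores before inferring avoidance or edge habitat.

For that to happen, agreement must vary. Here the maps are unanimous everywhere, leaving no disputed pixels for the model to follow. Read the curves as usual, and report that the sedge is associated with forest and is less likely in the other three classes.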